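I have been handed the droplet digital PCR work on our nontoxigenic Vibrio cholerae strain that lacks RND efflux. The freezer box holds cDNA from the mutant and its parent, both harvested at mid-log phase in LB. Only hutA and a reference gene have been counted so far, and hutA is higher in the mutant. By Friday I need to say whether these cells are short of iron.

Counting transcripts precisely won't tell me which regulator raised them. Fur represses hutA, but losing efflux activates Cpx, which induces it. I could add iron or remove siderophore synthesis, but both also turn Cpx off, so a drop wouldn't demonstrate starvation.

I'll measure irgA, tonB1 and vibF in the same cDNA and calculate each mutant-to-parent ratio. Then I'll repeat with cpxR deleted from both strains. If the others are flat and the hutA gap closes, I'll report Cpx induction with no evidence of iron limitation in LB. If several stay high without CpxR, that supports Fur derepression.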